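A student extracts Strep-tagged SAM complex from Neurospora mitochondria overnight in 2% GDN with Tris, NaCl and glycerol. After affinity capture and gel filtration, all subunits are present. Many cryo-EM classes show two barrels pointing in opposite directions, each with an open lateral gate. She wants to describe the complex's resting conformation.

**1. Can she conclude that the gate rests open?**

No. Extracted complexes can join upside down through exposed barrel edge strands, and this artificial contact involves the gate itself. She needs single copies, but sorting away the pairs would waste much of her sample.

**2. What should she change?**

She should start from fresh membranes, adding 200 mM arginine and rechecking the pH before the detergent goes in. Arginine stays in the affinity wash and elution, and can be left out of gel filtration. It probably weakens nonspecific contacts, but whether it separates existing dimers is unknown. Other candidates can be found by following unfolding and aggregation during heating, then testing hits at extraction.

**3. How will she know that it worked?**

She should run preparations made with and without arginine on blue-native PAGE, including the final concentrates. The right dose is the lowest that gives mostly single complexes while retaining all subunits on SDS-PAGE. Conversion is usually incomplete, so she should still look for pairs in her class averages.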